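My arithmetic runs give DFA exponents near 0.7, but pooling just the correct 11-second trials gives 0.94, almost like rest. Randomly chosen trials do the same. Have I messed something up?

Probably not. Joining short pieces of task BOLD tends to raise the exponent towards resting values, so the 0.94 very likely comes from the pooling. Random trials giving the same value tells you it isn't about correctness, and it doesn't mean the brain was in a rest-like state.

The cause isn't settled. Cutting out the gaps can disrupt a task rhythm that flattens the full-run slope, so look for a bend near the trial period in the log-log plot. A shorter fitting range may also emphasise haemodynamic smoothness, so fix the window sizes in both analyses. Steps at the joins could contribute, but demeaning each trial won't rescue this, since it also removes real slow variation.

The quickest check is to refit the intact runs over the same small scales, then cut and pool your resting data with identical trial timings. Expect rest to change little or fall slightly. Simulated noise with an exponent of 0.7 may not climb either, since it lacks the task structure, so also refit the intact runs after regressing out the task response.

Report exponents from continuous runs, compared with rest over matched lengths and scales. Pooled exponents remain useful as an index of short-scale structure, though not of long-range memory. For correct versus incorrect trials, pool equal numbers of each, if you have enough for a few hundred points, and compare them with each other and with segmented rest. Do this region by region, since global averages hide differences. With fewer trials, use within-trial variance or lag-one autocorrelation with equal trial counts. With fast sampling, as in EEG, you can also keep DFA windows inside trials, but that only describes scales up to a few seconds.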